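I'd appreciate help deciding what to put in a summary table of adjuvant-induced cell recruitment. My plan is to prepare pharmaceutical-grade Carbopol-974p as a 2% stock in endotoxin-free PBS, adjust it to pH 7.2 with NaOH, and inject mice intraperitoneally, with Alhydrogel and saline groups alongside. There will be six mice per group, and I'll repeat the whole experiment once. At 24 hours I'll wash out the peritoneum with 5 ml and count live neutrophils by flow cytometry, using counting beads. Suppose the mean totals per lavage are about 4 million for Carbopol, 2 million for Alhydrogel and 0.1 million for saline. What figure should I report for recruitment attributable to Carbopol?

If this figure turned out wrong despite a quiet saline group, the first suspect would be the polymer powder, since saline cannot reveal endotoxin or other microbial material arriving with it. To change your conclusion, though, contamination would have to account for a sizeable share of four million neutrophils. That is unlikely with a synthetic, pharmaceutical-grade polymer in endotoxin-free PBS, provided the NaOH and handling are clean. Poorly degradable particles readily cause sterile peritonitis, and twice the Alhydrogel response needs no additional explanation. A spike-controlled endotoxin assay would document this, but I wouldn't expect it to alter the number.

The other step your controls cannot see is recovery. Counting beads correct for the volume acquired, but not for cells left on the omentum or in adjuvant deposits. Such losses would make the count conservative, and would matter most for a precise ranking against Alhydrogel. They cannot create a fortyfold rise over saline, and describing the endpoint as cells recovered by lavage covers them.

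I would report about 3.9 million additional live neutrophils per lavage at 24 hours, which is 4.0 million minus the saline value of 0.1 million. Give the injected dose and confidence interval, with the corresponding Alhydrogel figure of 1.9 million alongside.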